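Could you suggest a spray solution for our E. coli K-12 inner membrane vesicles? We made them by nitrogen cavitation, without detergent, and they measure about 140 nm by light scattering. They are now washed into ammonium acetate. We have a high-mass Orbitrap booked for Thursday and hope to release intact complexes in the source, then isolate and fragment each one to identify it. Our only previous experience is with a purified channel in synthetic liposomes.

Spray them in 500 mM ammonium acetate with 5% (v/v) glycerol, at about 300 μg/mL protein. Although normally removed before native MS, glycerol stabilizes membranes and supercharges mildly. Mild should be enough, because your vesicles carry roughly 30–50 lipids per protein, whereas liposomes carry up to 1,000. Borrowing a strong liposome supercharger would leave aggregation unaddressed, and fragmentation needs a long, steady spray.

The evidence is narrow, so treat 5% as a starting point. Run a glycerol-free aliquot at identical settings, and check whether glycerol gives longer-lasting signal and more resolved complexes without collision-cell activation.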